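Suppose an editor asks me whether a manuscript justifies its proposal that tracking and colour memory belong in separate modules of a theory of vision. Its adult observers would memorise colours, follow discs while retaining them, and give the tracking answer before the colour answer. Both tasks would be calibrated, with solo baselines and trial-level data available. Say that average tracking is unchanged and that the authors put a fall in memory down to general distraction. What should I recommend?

A quick acceptance would mistake an absent tracking cost for good evidence of independence. This sequence often produces just that pattern, calibration notwithstanding, whereas both tasks suffer when they begin together, are probed together and need only one answer. Nobody has established why the procedures differ, so I shouldn't assert that the sequence masked a cost.

From the existing data, I'll request logistic regressions with task, load and their interaction, for each observer as well as the group. Some people may track worse behind that steady mean.

My main request will be a new experiment. Colours and targets should be shown simultaneously, both probes should appear when the motion stops, and a single randomly drawn question should follow. Baseline blocks should have identical displays. I'd expect accuracy to fall by some 10 to 20 percentage points on each task, which would show mutual interference without proving a common store.

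I'll recommend major revision. The authors should either run that experiment or drop the separate modules and report only that tracking disrupts remembered colours.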